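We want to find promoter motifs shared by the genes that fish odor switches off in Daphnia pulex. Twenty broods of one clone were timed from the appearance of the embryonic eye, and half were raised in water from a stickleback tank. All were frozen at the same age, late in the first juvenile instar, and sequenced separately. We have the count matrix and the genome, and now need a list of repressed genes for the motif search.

The right list follows from how the counts arise. Each brood is moving toward a molt, and equal ages do not ensure equal progress. For one gene, approximately:

log expression = baseline + a × phase + b × cue + noise.

Subtracting the control mean from the treated mean gives:

expected difference = b + a × (mean phase difference).

A plain comparison reports this whole sum as b. If exposed broods lag, genes that rise before molting look repressed, and the search may return motifs for molt regulation. Phase can outweigh the cue, and replication does not shrink a systematic lag. We therefore need to measure phase, narrow the difference, and model the remainder.

1. Extract variance-stabilized counts for chitin synthase 1 (kkv) and neverland1 (nvd1). Both climb from low after a molt to high before the next.
2. Overlay them on a principal component plot of about 500 highly variable genes. Label clusters with distinct marker levels as sub-stages.
3. Tabulate treatment by sub-stage, retain those with both treatments replicated, and report exclusions and imbalance. This removes the largest phase differences.
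4. Score phase as the first principal component of the two markers. With several sampled stages, you would use the residuals after regressing this score on stage.
5. Within each retained group, test the count model `~ phase + treatment` against `~ phase` by likelihood ratio. The treatment coefficient estimates b.
6. Confirm that the treatments overlap in score, since otherwise the two terms cannot be separated. Compare adjusted and unadjusted fold changes, inspecting cuticle and protease genes without discarding them, because both a and b can be nonzero.

Send the significant genes with negative b to the motif search. Evidence for sub-stages is limited to one clone, so exclude nothing if your markers show no split. Adjustment also removes any effect acting through a cue-induced delay. That delay is unproven, and you can examine it by treating phase as an outcome.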